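An immunologist would naturally expect a stain that detects LRRK2 protein in human cells to work in mice, provided the antibody recognises both versions. Yet normal mouse immune cells can stain no brighter than knockouts, probably because they hold too little protein to clear background.

A neurobiologist might equally expect a guidance protein dose that repels one neuronal population to suffice for another. But the second can spread evenly over protein stripes, collecting on them only at a fivefold higher dose. Both scientists have borrowed a setting from a more responsive subject.

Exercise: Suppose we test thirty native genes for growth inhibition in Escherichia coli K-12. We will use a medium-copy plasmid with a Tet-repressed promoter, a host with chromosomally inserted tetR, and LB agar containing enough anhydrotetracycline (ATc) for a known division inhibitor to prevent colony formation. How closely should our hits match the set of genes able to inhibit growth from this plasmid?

Solution: This setting is borrowed too, and candidates with higher thresholds may give no hint of their capacity. The division inhibitor stands where the human cells and repelled neurons stood, so expect any omissions to be genes that require more protein.

In mycobacteria, induced cells can make less protein than cells without TetR, and neither extra ATc nor weaker repressor expression reliably closes the gap. Whether this E. coli system falls short needs checking.

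Transform equal amounts of all thirty plasmids, plus empty vector, into matched hosts with and without tetR, omitting ATc. A missed inhibitor should transform normally with the repressor and very poorly without it. The mycobacterial guide is a thousandfold loss, with tenfold being unconvincing, but set your cutoff from controls and replicates. Add reproducible positives to the induction hits.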